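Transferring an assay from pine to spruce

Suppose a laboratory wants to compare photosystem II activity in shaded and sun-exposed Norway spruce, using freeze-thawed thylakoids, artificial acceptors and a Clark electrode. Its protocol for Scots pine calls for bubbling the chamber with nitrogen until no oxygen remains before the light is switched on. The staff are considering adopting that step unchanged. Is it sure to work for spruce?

No. The benefit of purging is established for Scots pine and cannot be assumed for spruce. The underlying problem does occur in spruce, whose thylakoids consume oxygen in the light. In air, that uptake is subtracted from production, so active photosystem II can look weak or dead, and a dark baseline cannot correct it. Spruce thylakoids can also stick to the electrode membrane and defeat the assay altogether.

Begin with paired air and purged aliquots from both shaded and exposed trees, with acceptors in each and a few repeats. For the purged aliquot, bubble nitrogen to zero, add the thylakoids, bubble briefly back to zero, then seal and illuminate. Air traces that are lower, turn downward or go negative indicate oxygen interference. If either group shows a difference, purge every sample and report net yields. If usable traces match throughout, keep using air.

Inspect the membrane between runs. If sticking spoils the measurement, move to membrane-inlet mass spectrometry with 10% H₂¹⁸O, which is a workable alternative, and follow production at mass 34 early in illumination.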